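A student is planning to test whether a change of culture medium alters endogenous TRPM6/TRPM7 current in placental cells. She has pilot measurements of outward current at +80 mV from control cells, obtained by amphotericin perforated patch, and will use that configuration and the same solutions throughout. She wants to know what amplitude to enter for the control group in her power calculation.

Recorded current equals uninhibited current multiplied by f = 1/(1 + ([MgATP]/IC50)^h). At fixed free Mg2+, it follows that planned amplitude equals pilot amplitude multiplied by f(planned)/f(pilot).

That ratio matters when a nucleotide-free whole-cell pilot precedes recordings with MgATP. Native TRPM6 protects only partly, and at 5 mM the ratio is about 0.3 in mouse trophoblast stem cells.

Amphotericin pores, however, do not pass ATP. Her pilot and future control cells both keep their own MgATP, so the two factors cancel. She should enter the pilot mean and variance unchanged.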